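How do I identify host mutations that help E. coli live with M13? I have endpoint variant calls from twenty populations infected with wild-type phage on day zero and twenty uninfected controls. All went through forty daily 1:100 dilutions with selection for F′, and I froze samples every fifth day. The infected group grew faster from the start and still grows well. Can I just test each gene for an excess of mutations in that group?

Endpoint variants accumulate under whatever conditions each population actually experienced, and yours may have spent many transfers without M13. Unmarked phage can disappear from most lines within weeks, probably through uneven inheritance. Neither F′ selection nor an early growth benefit prevents this, and rapid growth can continue afterward. Grouping by initial infection could therefore hide the associations you want.

Reconstruct the infection histories first. Revive every archive, including controls, filter the cultures, and spot 2 µl on 0.7% agar seeded with susceptible ancestor. Check negatives by PCR for lingering phage genes. Then examine mutations against how long production lasted, treating the result as exploratory because host mutations might themselves cause loss.

If few lines kept phage, rerun with about 1% uninfected ancestor added at every passage, in controls too. Grow it overnight from frozen stock, match its density to the evolving cultures, dilute it 1:100, and mix 2 µl with 2 µl of culture and 196 µl of medium. Support for that fraction is limited, so repeat the spots every five passages.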